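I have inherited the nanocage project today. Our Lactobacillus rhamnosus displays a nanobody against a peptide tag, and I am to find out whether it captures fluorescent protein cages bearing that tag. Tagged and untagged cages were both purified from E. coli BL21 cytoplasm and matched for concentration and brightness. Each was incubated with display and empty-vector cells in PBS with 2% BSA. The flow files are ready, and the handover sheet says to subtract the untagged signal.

Can I trust untagged cages as a blank? I would hesitate if these were enveloped particles from mammalian cells. Those retain producer-cell glycoproteins when the target is deleted, and the glycans probably attach to lectins on lactobacilli. Such a blank can overstate background despite BSA, which is the reason for adding methyl-α-D-mannopyranoside during binding.

My cages, though, are protein shells made in BL21 cytoplasm. They have no envelope and are not glycosylated, so a competing sugar would have no cage glycans to displace. The existing buffer and blank are appropriate, and I can use the files as they are.

I will set one fluorescence gate using bacteria alone and apply it throughout. For the display strain, I will subtract the percentage positive with untagged cages from the percentage positive with tagged cages. I will do the same for the empty-vector strain, where the difference should be near zero if capture depends on the nanobody. My report will give both differences alongside the four raw percentages.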